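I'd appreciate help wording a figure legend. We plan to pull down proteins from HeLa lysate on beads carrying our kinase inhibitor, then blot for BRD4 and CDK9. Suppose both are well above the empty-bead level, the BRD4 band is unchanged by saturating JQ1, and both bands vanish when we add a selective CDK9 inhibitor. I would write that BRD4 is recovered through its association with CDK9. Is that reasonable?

Yes. The passenger reading is risky when BRD4 turns up with BRD2 and BRD3 and the only argument is that a partner kinase came too, because some kinase ligands, including LY294002, bind a bromodomain directly.

Your scenario already separates the two routes. Saturating JQ1 would displace BRD4 held through its bromodomain pockets, yet the band stays. Displacing CDK9 takes BRD4 with it, as expected of a stable partner. Show the empty-bead, vehicle and two competitor lanes together, and keep your legend describing indirect capture through CDK9.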